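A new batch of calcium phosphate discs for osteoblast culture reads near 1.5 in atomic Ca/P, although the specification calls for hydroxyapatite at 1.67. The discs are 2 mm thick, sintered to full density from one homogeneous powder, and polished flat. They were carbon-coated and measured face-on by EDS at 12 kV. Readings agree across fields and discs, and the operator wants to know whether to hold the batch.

Hold the batch and treat the low reading as a likely difference in composition.

Face-on geometry becomes a concern with rough or thin layered coatings, such as those on anodized titanium. Their ratios can be up to about 0.5 higher than in cross-section, which justifies line scans across a polished cut. These discs are already flat and homogeneous, and they are vastly thicker than the 1–1.5 µm being sampled. Cutting one would expose the same material in the same geometry.

Continue with the ordinary checks. Measure a polished hydroxyapatite reference with the same settings and carbon coating to verify quantification. For at least three discs, divide mean calcium atomic percent by mean phosphorus atomic percent, and report the average and spread. Then identify the phases by X-ray diffraction, since tricalcium phosphate gives 1.5 but the ratio alone does not prove its presence.

If the reference reads correctly and the discs remain low beyond measurement uncertainty, report the batch as out of specification using the face-on values.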